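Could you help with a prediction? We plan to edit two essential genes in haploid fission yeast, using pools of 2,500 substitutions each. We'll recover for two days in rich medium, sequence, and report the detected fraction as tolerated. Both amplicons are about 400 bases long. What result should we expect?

You'd be reading persistence as success, and a lenient readout can pass things that have already failed. A thawed protein sample, for instance, can show steady light scattering while nearly all of it is insoluble.

Your detected variants may likewise include ones unable to sustain growth. In E. coli these outlast recovery, probably through spare enzyme capacity, and vanish at different rates in different genes. I'd suspect two overestimates, though I can't predict their sizes or which will be worse.

To find out, expand overnight and passage triplicate cultures for about 15 more generations, sequencing at the start and every five. If I'm right, the detected fractions should fall and then settle. Yeast may take longer, so report both at one endpoint where neither is still dropping appreciably.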